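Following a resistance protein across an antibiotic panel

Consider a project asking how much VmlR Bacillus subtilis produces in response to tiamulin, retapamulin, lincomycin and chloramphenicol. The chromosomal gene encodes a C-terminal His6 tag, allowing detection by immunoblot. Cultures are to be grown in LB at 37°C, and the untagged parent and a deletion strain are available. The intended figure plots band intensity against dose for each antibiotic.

The reporter must be validated drug by drug. Tiamulin alone would give false reassurance: the tag leaves its minimum inhibitory concentration (MIC) unchanged, yet lowers that of retapamulin, a fellow pleuromutilin, about eightfold. The lincomycin MIC falls about fourfold. For chloramphenicol, against which VmlR gives no protection, the parental value carries over.

First, test the parent, tagged strain and deletion side by side in replicated twofold dilutions of each drug. Extend each series from below the deletion's MIC to above the parent's.

Second, calculate two ratios:

Tag cost = parent MIC / tagged MIC

Retained protection = tagged MIC / deletion MIC

VmlR-His6 remains well above the deletion in resistance to the drugs it protects against. Its impairment could reflect poorer contact with the ribosome or a smaller supply of protein, and the variation between drugs is unexplained.

Third, wherever resistance is intermediate, compare vmlR transcript induction in the tagged strain and parent at a few subinhibitory doses. Retained protection cannot replace this step, because activity and expression are linked. At a low lincomycin dose, inactive VmlR accumulates more than active VmlR, most likely because the working protein relieves the stalling that induces it.

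Fourth, if the transcripts agree, choose exposures in the tagged strain itself. Follow growth through a dose series and blot after 30 minutes. Lincomycin induction peaks at around 1–5% of this strain's MIC, with little effect on growth. Retapamulin also induces strongly, but every drug needs its own window. Any mutants later built in this background must be compared with the tagged strain, or they will be blamed for the tag's defect. A change of medium or tag calls for fresh MICs.

Try redesigning and revalidating the construct if induction differs, resistance approaches the deletion's, or the project comes to require native activity. With clear protection and matching induction, begin the figure with the existing reporter.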